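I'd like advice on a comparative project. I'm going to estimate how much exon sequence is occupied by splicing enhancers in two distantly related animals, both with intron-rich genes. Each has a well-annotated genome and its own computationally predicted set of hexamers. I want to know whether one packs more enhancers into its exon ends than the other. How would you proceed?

In many intron-rich genomes, amino acid usage changes with distance from exon boundaries, and you can measure this without any motif list. That gives you an independent reference. Predicted lists can contradict it, so simply scanning each animal with its own might give a misleading difference.

Use internal exons, trimmed to complete codons and cut in half. Treat the twofold and fourfold blocks of leucine, arginine and serine separately. For each end, compute Spearman's correlation of every group's proportional usage against distance, from codon 2 through 34.

Then count codons in every frame of the hexamers and convert each group's total to (observed − expected) / standard deviation, using random sets with genomic codon frequencies. Also compare A and C content in shared and unshared motifs.

A clearly negative rank correlation between scores and trends lets you keep a list. With a positive or near-zero one, add a common set. For vertebrates, try human hexamers first, but don't assume they transfer where boundary trends differ. Compare flank and core matches per window under both choices, and report any list-dependent species difference as unresolved.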